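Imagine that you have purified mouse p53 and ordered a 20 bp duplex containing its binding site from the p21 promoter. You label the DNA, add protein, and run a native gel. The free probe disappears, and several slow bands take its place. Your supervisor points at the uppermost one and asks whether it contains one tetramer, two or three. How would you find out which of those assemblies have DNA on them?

For size, you would naturally crosslink the protein and run an SDS gel. Most of you would then stain the protein and stop, reasoning that glutaraldehyde reacts poorly with double-stranded DNA and the probe must have fallen off. That would throw away half the answer. After mild fixation, a short duplex can stay with p53 all the way through a cold SDS gel. You need that signal, because a protein ladder can appear with no DNA at all.

So give your p21 duplex one infrared dye and a nonspecific competitor another. Try fresh glutaraldehyde between 0.01% and 0.5%, and settle on a low dose that preserves the oligomer, since too much distorts the bands. For p53, use 0.025%. Let up to 2.5 µg of protein bind up to 250 ng of DNA in 50 µl, for 15 minutes at 25°C, and fix for another 20 minutes. Add SDS sample buffer and, to be safe, skip the heat block.

Now run a 4–12% MOPS gel at 4°C and 150 V. In about three and a half hours, the 50 kDa marker will be three-quarters of the way down. Scan the dyes first, stain for protein second, and lay one image over the other.

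You should find DNA at the tetramer, around 260 kDa, and on rungs every 200 to 250 kDa above it. A duplex adds only about 12 kDa, so it won't confuse your counting. Divide the dye on the second rung by that on the first. Expect roughly 0.6 for a good site and a quarter or less for nonspecific DNA, which does label the first rung.

Run protein alone and a mutant that cannot bind, expecting ladders without dye. Check your assignments against native gels, and use electron microscopy if geometry matters. We don't know whether the DNA is bonded or trapped, or how much is lost, so calculate no affinities. Beyond mouse and human p53, begin by comparing fixed, unfixed and probe-only lanes.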